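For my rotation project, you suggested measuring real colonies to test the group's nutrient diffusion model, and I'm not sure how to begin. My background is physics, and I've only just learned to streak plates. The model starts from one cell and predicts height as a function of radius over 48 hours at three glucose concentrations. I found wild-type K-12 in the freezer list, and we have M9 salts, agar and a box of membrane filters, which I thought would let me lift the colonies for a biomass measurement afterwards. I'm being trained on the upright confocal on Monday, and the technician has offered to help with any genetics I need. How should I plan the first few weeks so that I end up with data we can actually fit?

Aim first for reproducibly round colonies at one glucose concentration. Ask the technician now for a nonmotile (ΔfliC), constitutively GFP-labelled version of your K-12. Many wild-type stocks can swim across damp filters, even over hard agar, giving lopsided colonies that a radial model cannot fit. Deleting fliC removes the flagellar filament and should be the only deletion you need.

In week one, practise with the wild type. Pour M9 plates with 1.5% agar and 0.2% glucose, adding 2 mM magnesium sulfate, 0.1 mM calcium chloride and any supplements your strain needs. Use 25 mL per 90 mm dish, because depth sets the nutrient supply, and dry them for a fixed 20 minutes. Spread 50 µL of millionfold and ten-millionfold dilutions of an overnight culture on sterile 0.2 µm filters, then adjust to get a few colonies at least a centimetre apart at 37°C.

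Take colonies to Monday's training and ask for a long-working-distance air objective. Try reflected light for the surface, since fluorescence fades with depth, and use the bare filter as zero height.

In weeks two and three, pilot the new strain at 12, 24, 36 and 48 hours. Strains and membranes differ, so check that outlines are circular and height profiles agree across directions before averaging radially. Then run your three concentrations (0.05, 0.1 and 0.2% are reasonable), measuring about ten colonies each on three separate days. Single colonies are hard to weigh, so resuspend them and measure optical density instead.

Measure the same strain's growth rate and yield separately in liquid, then fit two concentrations and predict the third.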